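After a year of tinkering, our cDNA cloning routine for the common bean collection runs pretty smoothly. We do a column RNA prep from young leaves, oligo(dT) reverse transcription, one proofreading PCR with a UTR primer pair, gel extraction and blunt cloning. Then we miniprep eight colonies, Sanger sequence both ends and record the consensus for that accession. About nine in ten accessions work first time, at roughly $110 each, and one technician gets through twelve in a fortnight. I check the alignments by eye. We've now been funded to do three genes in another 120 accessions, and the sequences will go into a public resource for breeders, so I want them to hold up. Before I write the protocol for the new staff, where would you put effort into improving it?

I'd put the effort into dropping routine cloning and sequencing the PCR products directly. At your current rates, 360 sequences would cost about $40,000 and take 60 technician weeks. Beans are mostly homozygous, so eight colonies usually repeat one answer, and a consensus can conceal the interesting exceptions.

Make one cDNA per accession, amplify the three genes in plates, bead-clean, and pool them under one barcode per accession for nanopore sequencing. A few hundred reads per gene gives full-length coverage and separates alleles, paralogs and splice forms. Direct Sanger with internal primers is the better choice if nobody can take on the analysis. If the genes are compact and their splicing is known, genomic DNA is simpler still and catches poorly expressed null alleles.

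I'd also write in these safeguards:

- Sample one tagged plant per accession and keep its seed, because landraces are often mixtures.
- Check primers and look for extra exon copies in Andean and Mesoamerican genomes. Retry failures with another pair, since they may be your most divergent alleles.
- Amplify every accession separately with two non-overlapping 5′ UTR primers, one near the start codon, and tally reads by primer. Duplicated first exons with different UTRs can amplify so unequally that the primer decides the consensus, and extra reads won't correct that. How often this happens is unknown, but the check is cheap. Where primers disagree, sequence the genomic locus, including upstream, and report every confirmed form.
- Include a blank and a known accession on each plate, and repeat 10% from fresh tissue to catch swaps.
- Script the variant calling, inspect flagged cases by eye, and confirm frameshifts and premature stops independently.
- Deposit raw reads with accession identifiers.

Validate the new route on twelve accessions you've already finished, and keep cloning for unresolved cases.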